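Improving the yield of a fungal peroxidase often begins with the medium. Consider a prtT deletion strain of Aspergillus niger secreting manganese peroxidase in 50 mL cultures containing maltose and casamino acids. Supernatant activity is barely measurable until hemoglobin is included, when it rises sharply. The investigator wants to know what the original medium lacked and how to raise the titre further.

Test 5 g/L soy protein or 7.5 g/L skim milk, both autoclaved, before assuming a heme shortage. These heme-free supplements can equal hemoglobin even without prtT, while hemin may achieve nothing. Serum albumin recovers little of the benefit, so relying on it alone can falsely implicate heme.

At matched times and protein doses, calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected activities, using filtered hemoglobin. Values near or above one make added heme unnecessary. Because experience varies among laboratories, confirm this locally and include freshly prepared hemin.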